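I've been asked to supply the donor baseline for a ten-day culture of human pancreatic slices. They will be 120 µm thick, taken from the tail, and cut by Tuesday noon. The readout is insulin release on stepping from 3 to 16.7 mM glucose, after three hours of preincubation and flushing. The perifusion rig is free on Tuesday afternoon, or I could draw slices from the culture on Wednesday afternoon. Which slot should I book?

Tuesday feels closer to the donor, but it also means judging normal performance just after rough treatment. Cells answer physical insult quickly, and their useful work tends to suffer while they do. I remember this from RNA sequencing: cells being freed from tissue make heat shock transcripts even in the cold, so the supposedly clean reference carries marks of the procedure.

My insult is the slicing, and my reference is the denominator for every later time point. If it's low, I'll underrate the donor and overrate the culture. Day ten might even seem to beat the starting tissue.

Would three hours in buffer cover it? Apparently not. Freshly cut human slices give a temporarily reduced insulin response to glucose despite that washout, probably from stress. The evidence is limited, and there's no correction factor to apply afterwards.

So I'll book Wednesday, allowing about 24 hours of recovery. The slices need oxygen meanwhile, so they'll go on coated, gas-permeable dishes at 30 °C, at most three in 1 mL, with protease inhibitors and fresh medium every 8–12 hours. Then I'll preincubate, flush and take the baseline.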